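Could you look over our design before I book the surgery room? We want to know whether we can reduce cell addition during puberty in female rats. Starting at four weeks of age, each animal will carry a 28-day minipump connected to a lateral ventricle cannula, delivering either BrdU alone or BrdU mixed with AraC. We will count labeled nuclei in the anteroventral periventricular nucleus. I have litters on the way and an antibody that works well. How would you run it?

Your shared pump suits this experiment. Ventricular delivery becomes a problem when the progenitors lie far from the ventricles. In lateral regions such as the medial amygdala, it appears neither to label nor to suppress them, so one needs injected BrdU and a separate test of AraC. You are counting the anteroventral periventricular nucleus, which borders the third ventricle and is reached by both drugs. Go ahead as follows.

1. Assign rats randomly to the two groups, spreading each litter across both.
2. Prepare 4.5 µg/µL BrdU in artificial cerebrospinal fluid for the controls. For the treated group, include 33 µg/µL AraC as well.
3. Fill pumps rated at 0.11 µL/h and prime them according to the manufacturer's instructions. They will supply about 12 µg of BrdU daily, with about 87 µg of AraC in treated animals.
4. Implant the cannulas and pumps, and infuse for 28 days. Monitor weight and health throughout.
5. When you collect the brains, confirm that the tubing is still attached and that each cannula entered the ventricle.
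6. Stain anatomically matched sections from both groups together. Count labeled nuclei with the slides coded, and obtain one value per rat.
7. Calculate knockdown as 1 − (mean AraC count ÷ mean control count), and report it with a confidence interval.

Choose your group sizes to detect partial suppression, since at this age you may remove only about a third of the labeled cells. A clearly lower count in the treated group can be read in the ordinary way, as reduced cell addition in that nucleus.

If you later measure a function such as estrous cycling, remember that the infusion affects several periventricular regions together. A change in cycling could not be attributed to this nucleus alone.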